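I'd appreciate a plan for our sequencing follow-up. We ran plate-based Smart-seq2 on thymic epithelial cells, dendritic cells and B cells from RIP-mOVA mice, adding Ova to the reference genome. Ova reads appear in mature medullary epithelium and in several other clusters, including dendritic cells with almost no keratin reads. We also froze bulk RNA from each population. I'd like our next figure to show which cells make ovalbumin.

Your counts cannot show that yet, because Smart-seq2 libraries are unstranded. Polyadenylated antisense RNA would be scored as Ova just as the message is. Ordinary qPCR shares this blind spot. It detects Ova across RIP-mOVA antigen-presenting subsets, yet only in mature medullary epithelium in RIP-OVAhi, so the insulin promoter cannot settle the matter.

1. Prepare stranded libraries from your frozen RNA and matching nontransgenic populations. Changing the counting option on your existing reads will not restore orientation.
2. Confirm the read orientation using well-characterized endogenous genes, and estimate how often reads land on the wrong strand.
3. Count sense (S) and antisense (A) Ova reads above background. Plot depth-normalized S and S/(S+A) for each population.
4. Check sense-positive fractions for epithelial carryover, then locate sense RNA by in situ hybridization with cell markers.

Antisense transcription is a hypothesis, and these dendritic cells may truly express Ova. Until you know, label the figure "Ova reads, either strand." Any later claim of antigen transfer requires presentation by cells that lack the sense transcript.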